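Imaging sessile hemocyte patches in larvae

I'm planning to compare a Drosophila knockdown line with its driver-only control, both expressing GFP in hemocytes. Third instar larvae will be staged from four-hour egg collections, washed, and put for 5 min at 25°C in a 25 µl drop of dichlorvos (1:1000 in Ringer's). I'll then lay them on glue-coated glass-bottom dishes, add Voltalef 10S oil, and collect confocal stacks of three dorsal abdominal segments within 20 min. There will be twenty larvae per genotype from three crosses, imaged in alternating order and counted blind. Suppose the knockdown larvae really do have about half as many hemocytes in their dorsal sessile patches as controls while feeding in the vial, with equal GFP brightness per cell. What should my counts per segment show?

Let's start with what happens between vial and microscope. Washing and handling can dislodge sessile hemocytes. If both genotypes lose the same fraction, our ratio survives. It would shift if knockdown cells were much more loosely attached, but to turn a half into a quarter we would need to lose half of them beyond the control's loss. A gentle wash is far milder than the brushing or vortexing used to strip patches, and we have no indication of an adhesion defect.

Next, dichlorvos inhibits acetylcholinesterase, so the larvae may contract, and their circulation may slow. Contraction changes cells per unit area, but we are counting per anatomical segment. Circulating cells could settle and add to both counts, pulling the ratio towards one, but they would have to rival the resident patches in number to hide the difference. That is unlikely within 20 minutes, particularly if we count only attached cells at the body wall. Equal GFP brightness makes detection comparable, and alternating the order balances time under oil.

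We should therefore see about half as many sessile hemocytes per segment in the knockdown as in controls, comparing the same three segments. Absolute counts may differ slightly from those in the vial, but the roughly twofold difference should hold.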